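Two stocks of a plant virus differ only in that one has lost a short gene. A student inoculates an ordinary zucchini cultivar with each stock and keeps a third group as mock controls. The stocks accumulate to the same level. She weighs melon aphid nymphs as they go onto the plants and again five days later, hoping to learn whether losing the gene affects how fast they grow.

1. When would matched titers give false reassurance?

They would if a host mutation had produced the match. Such a mutation can change whether aphids are deterred or poisoned, so similar growth might hide different mechanisms.

2. Does that concern apply to her plants?

It does not. Both stocks accumulate equally in ordinary zucchini, so she is already observing infection in the normal host.

3. How should she proceed?

She should compute ln(final weight/initial weight)/5, average within plants, and compare the three groups by analysis of variance, reporting the difference between stocks with its uncertainty.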